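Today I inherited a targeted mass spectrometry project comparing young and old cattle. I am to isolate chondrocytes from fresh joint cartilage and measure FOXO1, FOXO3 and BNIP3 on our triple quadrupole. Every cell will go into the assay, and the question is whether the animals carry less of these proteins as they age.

Most people would shorten the collagenase step and add a translation blocker. However, these proteins can fall while living cells are being isolated, and stopping synthesis leaves degradation running. I will instead fix the fresh fragments in 0.1% paraformaldehyde for 2 hours at 4°C, wash them, and then digest. Such lightly fixed cartilage still gives up its cells and supports about 7,000 proteins in broad LC-MS/MS runs. My species and assay need their own pilot, so I will compare peptide signals from split samples fixed before and after digestion.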